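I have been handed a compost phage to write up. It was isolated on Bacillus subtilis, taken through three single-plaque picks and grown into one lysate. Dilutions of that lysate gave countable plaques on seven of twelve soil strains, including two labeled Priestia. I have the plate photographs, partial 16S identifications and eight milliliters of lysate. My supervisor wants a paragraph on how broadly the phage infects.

Writing "this phage infects two genera" today could credit one virus with the work of two. Unrelated phages can remain together through three picks, and a mixture plaques wherever either member can. How often that happens is poorly known, so I need to examine this tube.

Sequencing the assayed lysate comes first. I will assemble the reads de novo and inspect every well-covered contig, since keeping only the best one could discard a second genome. Reads spanning suspicious regions will help exclude misassembly, and mixed bases may reveal close relatives collapsed into one contig.

Next I will book the electron microscope, measure capsids and tails on many intact particles, and look for size groups before averaging. I must measure whole tails, because contracted sheaths can make one phage resemble two.

If there are two genomes and two particle types, I will find each tape measure gene. Tail length roughly follows that gene's length, so tail A / tail B should approximate gene A / gene B. The pairing is provisional, and usable only if the tail difference clearly exceeds my scatter. It cannot sort similar tails or tailless particles.

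Then I will pick plaques from all seven susceptible strains and identify them by genome-specific PCR, with uninfected lawn as a control. A plaque alone does not tell me what replicated. If the stock is mixed, I will try separating its members on different hosts, verify each new stock and repeat the panel. Those Priestia labels need checking too, since partial 16S sequences can match several genera.

One genome, one particle type and matching plaques across hosts would support a single-phage claim, though a rare contaminant could escape notice. Until then, my paragraph will say that the plaque-purified lysate formed plaques on seven strains and that its purity was not independently confirmed.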